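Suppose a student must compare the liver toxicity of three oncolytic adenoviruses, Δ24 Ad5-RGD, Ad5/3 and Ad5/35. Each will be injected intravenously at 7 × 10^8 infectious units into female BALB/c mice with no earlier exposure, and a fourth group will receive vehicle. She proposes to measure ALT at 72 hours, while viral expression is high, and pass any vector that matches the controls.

**1. Why could her proposal pass a vector that harms the liver?**

Under these conditions, all three vectors raise liver enzymes at 12 hours, and the values can return to normal by 48–72 hours. Her sample could miss the whole episode. Simply moving it earlier leaves another gap, because other vectors cause late, sometimes severe injury in strains such as NSG and C57BL/6. Each sample answers a question that the other cannot.

**2. What should she do, from preparation to the last sample?**

She should fix humane endpoints first, and record physical particles as well as infectious units for each stock, since matched infectious doses can contain different amounts of capsid. Laboratories get different results for late injury, so she should begin with a small cohort to learn the pattern for her own vectors, dose and mice.

From 10 to 30 minutes after injection, she should watch for transient lethargy, prostration and bluish extremities, then continue monitoring through 72 hours. She should bleed all four groups at about 12 hours and again at 48–72 hours, comparing each vector with vehicle at the same time point. ALT alone may not separate the vectors early, and adding AST and LDH gives one serviceable panel. If late values are high, she should add histology and closer observation, or reduce the dose.

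**3. How should she interpret the results and rank the vectors?**

High early values followed by normal late ones indicate a transient rise. She should not call the 12-hour value its peak, which may fall earlier or later. Nor do normal late values establish safety in patients, because human adenoviruses replicate poorly in mice. If her first cohort confirms that the rises are early only, she should rank the vectors at 12 hours and retain the late bleed as a safety check.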